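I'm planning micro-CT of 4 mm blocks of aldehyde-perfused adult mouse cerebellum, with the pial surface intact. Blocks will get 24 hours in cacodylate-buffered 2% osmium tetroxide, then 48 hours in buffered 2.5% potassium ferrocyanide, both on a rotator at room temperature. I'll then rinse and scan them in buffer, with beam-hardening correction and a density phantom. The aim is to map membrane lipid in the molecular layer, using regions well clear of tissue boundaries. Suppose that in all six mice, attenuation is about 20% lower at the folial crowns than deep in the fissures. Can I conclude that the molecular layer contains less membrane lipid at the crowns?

Attenuation here mostly reports retained osmium, so I can read it as lipid only if crowns and fissures experience equivalent chemistry. Beam hardening and scanner drift are addressed by the correction and phantom, and sampling away from boundaries deals with partial volume. Six concordant mice make chance unlikely, but they would also share any artefact set by geometry. Crowns face the bath, whereas deep fissure walls are pressed together and sheltered, even on a rotator.

My first worry in a 4 mm block is incomplete osmium penetration. That would leave the exposed crowns more heavily stained, though, and they are the weaker region. Poor osmium entry cannot readily explain this sign.

The second bath also works from the outside in, however. It lasts 48 hours and supplies no fresh osmium. Ferrocyanide changes the oxidation state and coordination of the deposited metal, and any soluble products can diffuse away. My recollection is that ferrocyanide applied as a separate step can strip an appreciable amount of osmium from the outer tissue, though I am unsure of the magnitude and depth under these conditions. Such extraction would reach the crowns first and spare the fissures, giving exactly the observed direction. Staying clear of the pia would not protect me, because the molecular layer is only about 150 µm thick and a two-day diffusion front could pass right through it. The phantom would simply confirm that less metal is present.

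A real difference remains possible, since crowns and fissures do differ in cellular architecture. But anatomical position and bath access vary together, and one final scan cannot separate them. I would scan the same blocks in buffer after osmium and again after ferrocyanide, comparing registered regions. A deficit that appears only in the second scan would implicate processing, while one already present in the first would support a tissue difference.

As it stands, I cannot conclude that the crowns contain less membrane lipid, because preferential osmium loss could plausibly account for the whole 20%.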